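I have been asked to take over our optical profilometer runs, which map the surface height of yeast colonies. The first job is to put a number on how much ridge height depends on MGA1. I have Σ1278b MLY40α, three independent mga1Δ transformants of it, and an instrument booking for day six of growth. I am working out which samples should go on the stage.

Normally I would subtract mutant height from parental height, but a shared background mutation does not cancel when it interacts with the deletion. MLY40α has one: a premature stop in RIM15 (1216G>T). Nearly invisible by itself, it turns the slight effect of losing MGA1 or TPK2 into substantial flattening. All three transformants inherit it.

I will sequence RIM15 in MLY41a, the intact partner, delete MGA1 there, and scan those two strains. Measuring the old mutants against MLY41a would only add the separate, smaller tendency of MATα colonies to be less structured.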